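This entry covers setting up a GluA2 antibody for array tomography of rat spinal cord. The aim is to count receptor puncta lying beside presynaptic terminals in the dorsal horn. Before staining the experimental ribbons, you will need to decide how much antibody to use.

1. Stain at the working dilution and 5- and 25-fold weaker, with identical presynaptic staining and settings, so that only concentration varies.
2. Record synapses per µm³ and the fraction of puncta beside terminals. In mouse cortex, some validated glutamate receptor antibodies lose half or more of their detections on dilution while that fraction barely changes. Spinal cord needs its own check.
3. Estimate background by omitting the antibody, and chance overlap by shifting the presynaptic image a few micrometres.
4. Among dilutions clearly beating both controls, adopt the weakest that retains density, unless going weaker adds over about 15 percentage points of fraction.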